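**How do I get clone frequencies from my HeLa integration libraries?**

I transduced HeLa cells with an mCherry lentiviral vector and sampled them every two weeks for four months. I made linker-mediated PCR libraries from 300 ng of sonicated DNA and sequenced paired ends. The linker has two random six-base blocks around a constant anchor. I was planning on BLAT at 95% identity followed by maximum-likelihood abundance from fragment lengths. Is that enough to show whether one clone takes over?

**Best answer**

Drop the 95% identity filter and align your pairs with BWA-MEM. If a clone's flanking DNA disagrees with the reference, nearly every read it produces carries that disagreement. The filter can then make a majority clone look negligible, and the remaining frequencies will still add up neatly to 100%.

Here is the full workflow.

1. Before trimming, store the random blocks as each read's unique molecular identifier (UMI). Remove pairs whose anchor is wrong.
2. Once aligned, keep reads that match exactly over the first three bases beyond the vector and align for at least 60 bases. In repeats, also require high mapping quality, calibrated on controls.
3. Report multi-mapping reads apart from your frequencies. Clustered together, they can pose as a big clone.
4. Collapse positions within roughly seven bases, and verify that site numbers plateau there.
5. Use frequency = distinct UMIs at the site / sum of distinct UMIs over sites. Plot read and fragment frequencies alongside it. Fragment lengths are fine for minor clones, but a takeover saturates them, and the likelihood estimate can fall short by tens of percentage points. Even raw reads can be much closer, despite PCR bias.
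6. Grow single-cell clones and measure copy number k independently. Look for k major sites at about 1/k in every one. Then titrate a single-copy clone into polyclonal DNA from 0 to 100%, with points at 50% and 75%. Pick the settings with the smallest mean squared error and hold them constant for all four months.

If you are tied to BLAT, run it at 95%, at 80% and with no cutoff, loosening its internal identity setting too, and examine any site that jumps. No single choice is always best. Running without a cutoff is noisier and several times slower, and it can still miss sites that BWA finds.

Most clones survive strict filtering, the evidence comes from one cell line, and reference divergence is a likely rather than proven explanation. Step 6 tells you what holds in your cells.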